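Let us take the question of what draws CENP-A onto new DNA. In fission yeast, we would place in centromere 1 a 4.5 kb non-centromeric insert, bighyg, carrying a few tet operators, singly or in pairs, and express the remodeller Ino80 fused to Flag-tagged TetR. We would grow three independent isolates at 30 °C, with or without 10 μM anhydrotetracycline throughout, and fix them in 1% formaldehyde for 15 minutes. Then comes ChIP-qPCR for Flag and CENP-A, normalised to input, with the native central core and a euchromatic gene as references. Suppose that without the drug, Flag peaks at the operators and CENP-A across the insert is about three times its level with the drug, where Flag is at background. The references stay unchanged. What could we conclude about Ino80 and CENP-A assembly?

Consider what the insert experiences. For many generations it either carries the fusion or, with anhydrotetracycline present throughout, does not, so its chromatin has time to settle through repeated rounds of replication and CENP-A loading. There is no washout or transfer before harvest. Formaldehyde begins trapping proteins within minutes, whereas CENP-A nucleosomes are long-lived, so your ChIP should reflect the growing state.

Could the drug itself lower CENP-A, by stressing the cells or shifting their cycle? It would have to cause a threefold loss on the insert while sparing the native central core. The insert may be the more sensitive site, but so selective an effect is unlikely at this dose, and the loss of Flag provides a direct explanation.

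The insert also feels TetR gripping its operators, which might disturb nucleosomes or transcription regardless of Ino80. That would be a serious concern with a long array, but a few single or paired sites occupy very little of 4.5 kb and are unlikely to triple CENP-A across it. TetR-Flag alone would confirm this.

You could reasonably conclude that recruiting Ino80 promotes CENP-A accumulation, by about threefold, on non-centromeric DNA placed within a centromere. Because the insert sits beside an existing CENP-A domain, this supports a role in assembling or spreading CENP-A chromatin there, without showing that Ino80 could seed it elsewhere. Whether Ino80 acts by evicting H3, recruiting loading factors or improving retention remains open, and an ATPase-dead fusion would test whether remodelling is required.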